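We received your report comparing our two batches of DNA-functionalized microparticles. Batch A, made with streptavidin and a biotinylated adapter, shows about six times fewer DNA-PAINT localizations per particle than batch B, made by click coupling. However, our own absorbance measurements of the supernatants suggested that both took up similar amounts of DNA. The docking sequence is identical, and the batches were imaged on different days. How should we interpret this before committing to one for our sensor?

I wouldn't choose on the sixfold figure yet. Batch B may well have more accessible DNA, but localization counts also depend on imaging conditions, and measurements from different days can't separate the two. Your absorbance result needn't conflict with ours, because it measures DNA lost from solution, whereas DNA-PAINT detects only docking strands that an imager can reach.

The first thing to exclude is the difference between sessions. Imager concentration, buffer, illumination, focus and analysis thresholds can together shift counts severalfold. A real gap is quite plausible, though, since streptavidin beads loaded through an adapter can offer orders of magnitude fewer accessible sites than their nominal capacity. The cause is uncertain. A's adapter could be attached without carrying a docking strand, through incomplete hybridization or loss during washing and storage. Crowded, buried or surface-adsorbed strands could also contribute. Absorbance has its own weaknesses, since shed streptavidin, residual particles and click reagents absorb in the UV, and a small depletion from a large excess is hard to measure.

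The deciding test is to image both batches in one session with the same imager dilution and analysis, using at least 20 particles each and a DNA-free control. We should count binding events over whole particles, at an imager concentration low enough to avoid overlap, and convert them to accessible sites per unit area with a kinetic simulation, assuming the same on-rate for both. Meanwhile, you can saturate equal particle numbers with a stably binding fluorescent complement and compare them by flow cytometry. If the batches look similar by both methods, the original gap came from imaging. If A stays low, add fresh docking strand in about 0.5 M NaCl, wash and remeasure. Recovery would point to empty adapters, whereas simply loading more adapter is unlikely to help.

For the decision itself, compare blank signal and response at your lowest relevant target concentration in the real sample matrix, then repeat after a week of storage. More DNA isn't always better, since crowding can slow hybridization. If you must commit now, I'd take B, because covalent attachment better tolerates heat, low salt and regeneration. A is the better option if it performs comparably and you need to swap sequences often.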